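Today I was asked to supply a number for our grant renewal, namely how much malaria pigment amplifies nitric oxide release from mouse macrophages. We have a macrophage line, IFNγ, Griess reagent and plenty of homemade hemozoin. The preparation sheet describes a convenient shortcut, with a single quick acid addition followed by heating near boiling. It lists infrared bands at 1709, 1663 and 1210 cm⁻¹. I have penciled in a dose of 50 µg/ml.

The quick acid addition and high temperature stand out, because both favor aggregates of crystallites around 0.1 µm. Parasite crystals are about 0.5–1 µm, and those three bands appear at either size. At my planned dose, I could get around three times the IFNγ-only nitrite when parasite-sized crystals would give around twice. Those rough figures rest on one mouse line. Surface area is the likely explanation, but the response changes far less than size does, so I cannot calculate a correction.

I will prepare a stirred batch with acid dripped in over 20 minutes, then anneal it undisturbed for 18 hours at 70°C. I will accept it only with uniform 0.8–1.0 µm crystals under the scanning electron microscope and narrow diffraction peaks. Running both powders together, each divided by the IFNγ-only control, will reveal the shortcut's bias.

The grant concerns natural pigment, though, and that can be stronger than acid-precipitated hemozoin. Support for this is sparse, with crystal size unmeasured. I will include natural pigment at matched heme doses before calling our number high or low.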